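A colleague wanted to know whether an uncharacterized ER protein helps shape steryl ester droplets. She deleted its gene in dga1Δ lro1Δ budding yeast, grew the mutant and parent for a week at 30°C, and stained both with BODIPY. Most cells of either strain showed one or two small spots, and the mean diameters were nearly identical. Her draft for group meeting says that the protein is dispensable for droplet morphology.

The conclusion is premature. These cells cannot make triacylglycerol, and at 30°C their droplets are so sparse and small that even losing seipin, a central assembly factor, looks mild. A real defect could have given exactly her images.

She should repeat the experiment at 37°C for 24 hours. Warmth raises steryl ester content and droplet number, and the week of growth is unnecessary. The parent, her mutant and a sei1Δ control in the same background should each start at OD600 0.1 in inositol-free synthetic medium with 2% glucose, in triplicate, with a parallel set at 30°C.

After confirming viability and stationary phase, she should collect confocal stacks, measure about 1,500 droplets per genotype and count droplets in at least 100 cells, including empty ones. Whole distributions matter, because tiny and supersized droplets can cancel in a mean.

A negative result is credible only if the parent gains droplets and sei1Δ is plainly abnormal. Even then she should word it cautiously, since the gain in sensitivity is established only for seipin complex mutants.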